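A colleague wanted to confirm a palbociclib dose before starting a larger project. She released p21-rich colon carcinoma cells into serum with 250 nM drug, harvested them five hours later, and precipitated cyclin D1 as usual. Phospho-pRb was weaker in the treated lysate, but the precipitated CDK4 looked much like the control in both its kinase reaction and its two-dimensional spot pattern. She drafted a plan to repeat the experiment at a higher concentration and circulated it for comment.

Such results arise because the lysate records what CDK4 did inside cells, while washed beads show what it can do once the drug should be gone. Palbociclib also appears to leave phosphorylated, active CDK4 free of p21, where a cyclin antibody still catches it. Her observations are compatible with effective inhibition and do not justify a higher dose.

She should keep the concentration, quantify phospho-pRb against total pRb, and split each lysate among p21, cyclin D1 and cyclin D3 precipitations. The p21 sample is where activity and T172 phosphorylation should decline. Cyclin D1 cannot serve as its proxy, however much p21 those complexes carried before treatment.

For each precipitate, she should report recovered CDK4, cyclin and p21, activity per CDK4, and the most acidic spot as a fraction of all CDK4. Roscovitine throughout stimulation would show that her assay can register a cyclin-bound loss.

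The redistribution rests on qualitative evidence from one line. She can test it by depleting p21 and looking for active cyclin D1-CDK4 in the supernatant.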